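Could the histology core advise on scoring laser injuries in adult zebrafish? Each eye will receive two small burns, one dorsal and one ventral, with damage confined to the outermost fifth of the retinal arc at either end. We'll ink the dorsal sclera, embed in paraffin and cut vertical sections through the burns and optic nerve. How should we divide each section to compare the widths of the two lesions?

Losing orientation during embedding is the usual concern, but your ink mark takes care of that.

The remaining choice is a boundary between two regions. A visible marker that sits away from the centre will put whatever lies between itself and the centre on the wrong side. The zebrafish optic nerve head is such a marker. It is ventral enough that the central band of rod damage after diffuse light can be called dorsal when most of it is ventral.

That error requires damage in the stretch between nerve and midpoint, and your burns leave none there. Both lie far out towards the margins, so either boundary gives each lesion the same label and width.

We'll divide at the nerve, which is quick to find, call the inked side dorsal, and measure each lesion along the photoreceptor layer.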